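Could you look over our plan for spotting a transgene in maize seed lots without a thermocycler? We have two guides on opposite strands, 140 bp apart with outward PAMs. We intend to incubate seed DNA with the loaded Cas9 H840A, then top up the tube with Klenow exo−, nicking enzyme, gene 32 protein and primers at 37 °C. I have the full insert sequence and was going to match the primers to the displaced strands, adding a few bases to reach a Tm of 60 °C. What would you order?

I would order longer primers, sized by a different calculation. Klenow seems unable to displace the Cas9 at the far site, so its first product ends before that site's flap. Your return primer would find only its last few bases represented there, and gene 32 protein makes such a short duplex even less stable. Your 60 °C could overstate the real pairing by tens of degrees.

1. Start each oligo with the nicking-site tail, followed by the complement of protospacer positions 16 to 1, where 1 is farthest from the PAM. Spend little effort tuning this part.
2. Continue along the same strand toward the other guide until **the added bases alone have a nearest-neighbor Tm above 50 °C**. Expect 30–40 target-binding bases in total.
3. Give Cas9 15 minutes with the DNA, then amplify for 90 minutes with 50 nM of each primer. Use 8 µM gene 32 protein, as your template is genomic.
4. Detect with probes against the amplicon's center, and include a tube lacking Cas9, which should yield no specific product.

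The 50 °C figure is a working rule, so compare several extension lengths if you change enzymes.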